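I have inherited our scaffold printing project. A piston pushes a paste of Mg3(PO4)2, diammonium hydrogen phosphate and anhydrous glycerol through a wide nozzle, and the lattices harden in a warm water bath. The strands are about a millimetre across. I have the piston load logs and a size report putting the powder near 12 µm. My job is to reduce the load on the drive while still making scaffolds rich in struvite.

Most people would first grind the whole batch to a few micrometres, expecting smoother flow and a fuller reaction. I could lose on both aims that way. Uniformly fine powder can take more force to extrude, and it can leave almost no struvite without consuming any more starting material.

The bath has to supply six crystal waters for each struvite unit. Fines probably tighten the pores and seal the surface early, favouring dittmarite, which takes just one. I cannot count on thin strands to protect me, because small pieces can suffer too.

So my stock stays coarse. I will wet-mill a side batch in ethanol to 3–4 µm, dry it, and combine one part with three parts stock. Small grains should fill gaps and release glycerol for flow. With salt content and solids loading unchanged, I will log steady piston force and refine diffraction patterns after three and seven days of soaking.

This guidance rests on one syringe formulation, so I need stock-only lattices alongside. Since fines cost struvite, I will cut their share if the drive allows.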